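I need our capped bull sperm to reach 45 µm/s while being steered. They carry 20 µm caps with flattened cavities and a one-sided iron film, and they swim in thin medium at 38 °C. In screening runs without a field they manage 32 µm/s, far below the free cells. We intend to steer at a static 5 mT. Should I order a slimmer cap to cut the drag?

Hold the order until you have switched on the field. Your present design may already pass, since 32 × 1.6 is about 51 µm/s.

Drag explains why capping roughly halves the distance gained per beat, but a steering field can win much of that back with no change in frequency. The likely reason is that the tail adopts a different waveform when head yaw is restrained. Field-free screening misses this entirely.

Few cells underlie that multiplier, so verify it. Capture three seconds at around 500 frames per second in each field state. Calculate speed from tracks smoothed over 0.1 seconds, count beats from flagellar curvature, and compare both frequency and distance per beat. A single swimmer should speed up and slow down as you toggle the current, while caps without sperm should show no drift. If your target means forward progress, measure along the intended heading, as the path may spiral.

Keep the flattened cavity, which supports faster beating than a roomy one. Doubling the field is unlikely to add much.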